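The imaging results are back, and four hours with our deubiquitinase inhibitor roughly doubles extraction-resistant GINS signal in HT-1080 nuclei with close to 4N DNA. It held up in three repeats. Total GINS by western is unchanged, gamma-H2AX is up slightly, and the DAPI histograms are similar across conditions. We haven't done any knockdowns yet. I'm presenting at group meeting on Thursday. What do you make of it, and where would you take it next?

This could be impaired CMG helicase unloading after termination, possibly because the inhibitor depletes the free ubiquitin needed to modify MCM7. But stalled forks also retain GINS, and if your inhibitor slows every phase together, DAPI histograms would still look normal.

1. Label with 10 µM EdU for 20 minutes, wash, then add inhibitor or vehicle. Compare labelled cells' progress towards 4N at zero, two, four and about eight hours.
2. In separate dishes, pulse for the final 20 minutes and co-stain GINS and PCNA after extraction. With normal progress and synthesis, excess GINS in 4N nuclei lacking EdU and PCNA favours failed unloading. Lagging cells or retained PCNA suggest unfinished forks contribute.
3. Blot for free ubiquitin and chromatin MCM7, alongside CB-5083 and MLN4924 controls. These retain CMG with and without long MCM7 ubiquitin chains, respectively, but also slow replication.
4. Test specificity with an unrelated inhibitor, then knockdown and rescue.

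For Thursday, prioritise EdU and present this as reproducible GINS retention in near-4N cells, with failed unloading and stalling both open.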